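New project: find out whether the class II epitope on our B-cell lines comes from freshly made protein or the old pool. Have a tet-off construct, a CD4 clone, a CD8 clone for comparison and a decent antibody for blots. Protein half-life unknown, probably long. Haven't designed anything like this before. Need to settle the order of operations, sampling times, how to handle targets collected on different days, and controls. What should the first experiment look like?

Shut off synthesis, acid-strip existing epitopes and follow recovery. Shutoff alone confuses the old pool with long-lived surface complexes.

1. Pilot 100 ng/ml to 1 µg/ml dox, measuring mRNA and protein decay. Titrate targets to keep both clones below saturation.
2. Strip untreated cells and cells given dox 0 or 48 hours earlier. Use 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice, since brief washes tend to spare class II. This suits lymphoblastoid lines, but confirm survival and near-zero recognition with yours.
3. Neutralise, wash and reculture, refreshing dox every two days in treated cultures.
4. At 0, 8, 24, 48 and 96 hours, blot and fix aliquots (1% paraformaldehyde, then 0.2 M glycine, ten minutes each) to stop reloading. Wash, refrigerate and coculture together overnight for IFN-gamma.
5. Include matched unstripped, long-term suppressed, parental and peptide-pulsed stripped targets, plus T cells alone.

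After 48 hours of dox, CD8 recovery should be minimal, whereas residual mRNA can allow some after the immediate strip. CD4 recovery after the delayed strip indicates the old pool. Its loss while protein persists suggests fresh synthesis, provided untreated cells recover.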